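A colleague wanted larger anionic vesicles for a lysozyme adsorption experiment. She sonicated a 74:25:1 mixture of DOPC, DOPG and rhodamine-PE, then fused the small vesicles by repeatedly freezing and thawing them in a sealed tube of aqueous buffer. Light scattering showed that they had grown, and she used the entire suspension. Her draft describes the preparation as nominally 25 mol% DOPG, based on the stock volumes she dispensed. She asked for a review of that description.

Her description is sound. A starting ratio becomes misleading when vesicles are fused inside fluorinated-oil droplets and then released, because DOPC and rhodamine-PE are retained less well than DOPG, possibly through loss into the oil. That route calls for measuring retentions and adjusting the recipe. Her vesicles fused in buffer alone, and she kept everything in the tube, so there was no oil phase or discarded fraction to carry a lipid away. She should report the nominal 25 mol% DOPG and continue mixing at the target ratio.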